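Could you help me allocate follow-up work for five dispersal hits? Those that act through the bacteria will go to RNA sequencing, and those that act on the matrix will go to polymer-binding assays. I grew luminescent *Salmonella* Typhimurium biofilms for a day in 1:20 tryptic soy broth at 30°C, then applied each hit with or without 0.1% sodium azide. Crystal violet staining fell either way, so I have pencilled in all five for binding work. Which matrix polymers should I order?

Hold the order, because the hits are not yet classified. At 0.1% azide, your cells were probably still responsive. Silencing such biofilms takes roughly 6% (w/v) for 2 hours, although that figure has narrow support and needs checking in your strain.

1. Expose established biofilms to 0.5–10% azide in your broth, with untreated wells alongside. Record light every 15 minutes overnight. Take the lowest dose and shortest pretreatment that hold background for the assay's duration.
2. Pretreat, then test each hit and its vehicle both in full-strength azide and after washout, for 2 and 4 hours. Verify continued darkness on a parallel plate containing the hits.
3. Stain, subtract blanks, and calculate percent remaining as 100 × hit / matched vehicle. Azide alone should preserve biomass.

Send hits that stall under azide and work after washout to sequencing. Send those that work despite verified suppression to binding assays. If a hit fails both ways, check viability and retest it on unexposed biofilms.

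These azide quantities can kill. Weigh them in a fume hood and rinse wells before adding acid.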